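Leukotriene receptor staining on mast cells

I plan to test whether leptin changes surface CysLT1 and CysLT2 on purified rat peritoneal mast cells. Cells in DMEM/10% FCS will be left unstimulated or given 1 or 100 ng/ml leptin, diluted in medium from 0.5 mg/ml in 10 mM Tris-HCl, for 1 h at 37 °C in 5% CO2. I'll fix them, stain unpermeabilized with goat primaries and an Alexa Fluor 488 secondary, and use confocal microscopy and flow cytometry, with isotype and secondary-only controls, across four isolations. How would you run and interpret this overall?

The leptin brings Tris that the unstimulated cells do not receive, but the top dose is a 5,000-fold dilution. That leaves 2 µM Tris, and only 20 nM at the low dose. Against tens of millimolar bicarbonate, this will not meaningfully change pH, osmolarity or staining, so medium alone is a sound control.

Split each isolation across all three conditions, and fix and stain them together. Block with serum from the secondary's host species, and use primaries against extracellular epitopes, staining each receptor in a separate tube. Collect about 10,000 single mast cells at constant settings, and subtract each condition's isotype median.

Compare doses with their paired unstimulated sample, treating the four isolations as your replicates and reporting fold changes with confidence intervals. Use confocal images at matched settings to confirm peripheral staining, and flow cytometry for quantification.

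A consistent rise or fall would mean that leptin changes detectable surface CysLT1 or CysLT2. Within one hour, receptor trafficking is a likelier explanation than new synthesis.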